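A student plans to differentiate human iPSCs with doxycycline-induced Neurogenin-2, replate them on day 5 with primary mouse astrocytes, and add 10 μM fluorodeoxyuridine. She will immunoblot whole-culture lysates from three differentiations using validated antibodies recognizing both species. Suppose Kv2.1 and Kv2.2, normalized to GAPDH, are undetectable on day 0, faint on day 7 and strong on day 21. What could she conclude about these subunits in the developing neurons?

Neurogenin-2 rapidly converts iPSCs into postmitotic, mainly excitatory neurons, which mature over the following weeks with support from the astrocytes. Fluorodeoxyuridine suppresses cells that are still dividing. An immunoblot of the whole culture pools protein from every cell present, so with these antibodies both the Kv2 bands and GAPDH could include mouse protein.

The natural question is whether the astrocytes account for the rise, since they are absent on day 0. To do so, they would have to make large amounts of both subunits and increase that output sharply between days 7 and 21. This is unlikely. In the brain, Kv2.1 and Kv2.2 are predominantly neuronal proteins, and cultured astrocytes should contribute little. The astrocytes are also already present on day 7, when the bands are faint, and fluorodeoxyuridine keeps them from expanding appreciably afterwards. Their main contribution is extra GAPDH, which dilutes the neuronal signal. Because the neurons' share of the lysate changes as they grow, the ratios describe a trend and should not be read as exact fold changes per neuron.

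She can therefore conclude that both subunits are below detection in the undifferentiated iPSCs, begin to appear within the first week of neuronal induction, and accumulate substantially in the neurons by three weeks. If all three differentiations show this pattern, it is good evidence that expression of Kv2.1 and Kv2.2 protein increases as these human neurons develop.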